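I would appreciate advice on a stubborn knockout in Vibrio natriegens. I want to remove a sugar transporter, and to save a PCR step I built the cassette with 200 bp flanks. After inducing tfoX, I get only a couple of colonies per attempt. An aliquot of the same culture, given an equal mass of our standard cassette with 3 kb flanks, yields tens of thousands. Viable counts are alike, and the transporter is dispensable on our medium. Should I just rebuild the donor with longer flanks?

Colony counts like these arise from two things: how competent the cells are, and how readily the donor recombines once inside. Poor competence depresses the yield from every donor, whereas a poor donor depresses only its own.

When a Vibrio responds weakly to tfoX even with well-designed DNA, it may be short of QstR, the second regulator needed for uptake and integration. Expressing both regulators is then an early test. Your standard cassette, however, transforms the very same culture abundantly. These cells are already competent, and extra QstR should offer little.

So yes, rebuild it. Amplify about 3 kb from each side of the transporter gene, join the arms to your marker, and verify the product on a gel. Split an induced culture among 300 ng of the new donor, 300 ng of the standard, and no DNA. Calculate resistant colonies per viable cell across replicates, and confirm the junctions by PCR. If the new donor still lags, inspect its marker and the target locus.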